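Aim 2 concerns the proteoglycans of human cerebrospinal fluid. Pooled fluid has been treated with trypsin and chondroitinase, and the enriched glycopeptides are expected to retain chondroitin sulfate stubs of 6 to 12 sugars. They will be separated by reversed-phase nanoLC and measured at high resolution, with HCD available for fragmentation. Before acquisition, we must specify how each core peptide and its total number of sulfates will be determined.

Both answers will come from a single positive-ion acquisition. Although HCD strips sulfates, soft ionization appears to leave most attached, making a negative-ion run unnecessary for totals. We will identify each peptide from its fragments, then subtract its mass from the neutral monoisotopic MS1 mass. Removing 993.2809 Da for the unsaturated hexasaccharide and 379.1115 Da per additional disaccharide leaves 79.9568 Da per sulfate. Support for low source loss comes from only one instrument, so we will inspect elution. Separate peaks support real sulfation variants, while a lighter form shadowing a heavier one may be a source fragment.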